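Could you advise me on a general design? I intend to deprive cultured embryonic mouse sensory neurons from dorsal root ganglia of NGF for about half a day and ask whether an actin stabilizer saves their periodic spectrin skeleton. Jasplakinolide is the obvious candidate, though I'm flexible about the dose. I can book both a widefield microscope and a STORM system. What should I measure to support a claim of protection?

Measure how much of the axon carries spectrin and, separately, how regular that spectrin is. In week-old cultures of these neurons, 10 µM jasplakinolide given 30 minutes ahead maintains βII-spectrin periodicity through 12 hours of deprivation, yet some stretches lose their staining. Deprivation alone weakens periodicity and leaves coverage as it was. Scoring stained regions therefore hides the gaps, and pooling them with empty regions mistakes absence for disorder.

Run vehicle and drug, both with NGF and without, and label βII-spectrin together with βIII-tubulin. Let tubulin alone decide which axons enter the sample, so that patchy ones are retained. Single distal axons below 700 nm in diameter serve well, starting about 3 mm out from the clustered somata and stopping 40 µm before the tip.

On the widefield system, image and binarize both labels. Skeletonize the tubulin mask, register it to the spectrin image, and compute coverage as spectrin-positive skeleton length over total skeleton length. Inspect each gap for continuous, focused tubulin.

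For STORM, one option is to autocorrelate 1,900 nm segments binned at 10 nm. Average the curves axon by axon, and score the difference between the peak near 190 nm and the trough near 95 nm. Declare your handling of empty segments, and present both measures against their vehicle controls.

Is this sure to work, and could a lower dose avoid the gaps? At 10 µM you can count on a mostly preserved lattice with occasional gaps, and on the two measures to distinguish missing staining from lost order. A lower dose is only something to try, since no gap-free dose is established. To check one, treat healthy sister cultures with it or with vehicle for the planned duration and compare coverage. A drop means periodicity alone will miss part of the drug's effect. Whichever dose you settle on, book both microscopes.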